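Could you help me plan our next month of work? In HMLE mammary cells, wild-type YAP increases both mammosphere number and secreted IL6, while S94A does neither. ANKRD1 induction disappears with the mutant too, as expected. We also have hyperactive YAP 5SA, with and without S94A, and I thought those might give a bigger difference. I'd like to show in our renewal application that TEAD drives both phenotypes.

One surface of YAP serves several partners, so S94A data reflect weakened association with SRF as well as TEAD. Losing ANKRD1 does not establish selectivity. Indeed, depleting TEAD can raise both of your readouts.

First, measure TEAD paralog expression and build stable knockdowns covering everything expressed. Put these and a control hairpin into your vector and wild-type YAP cells. This is the decisive comparison. Leave 5SA frozen, since anchorage-independent growth can confound sphere counts. Include SRF knockdown if possible, because that mechanism has only limited support.

Next, make sure CYR61 and ANKRD1 have dropped and the cultures remain healthy. Then measure spheres and IL6.

For each phenotype, take YAP's gain over vector with TEAD depleted and divide by its gain with the control hairpin, keeping the raw baselines in view. Claim a requirement if little gain survives. An intact or larger gain argues against one, though residual TEAD remains a caveat. A reduced gain suggests partial dependence or incomplete depletion.

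Finally, check that hairpin-resistant TEAD reverses any change before drafting that section of the renewal.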